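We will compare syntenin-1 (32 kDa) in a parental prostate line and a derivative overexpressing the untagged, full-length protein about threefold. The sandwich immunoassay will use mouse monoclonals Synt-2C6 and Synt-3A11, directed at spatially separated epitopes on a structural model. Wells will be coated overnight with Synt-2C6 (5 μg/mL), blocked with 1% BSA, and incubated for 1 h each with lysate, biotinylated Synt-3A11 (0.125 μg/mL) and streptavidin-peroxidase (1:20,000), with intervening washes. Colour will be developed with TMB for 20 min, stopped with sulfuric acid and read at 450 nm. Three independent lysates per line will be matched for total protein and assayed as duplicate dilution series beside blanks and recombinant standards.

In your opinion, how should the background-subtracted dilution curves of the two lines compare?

At matched total protein, the derivative supplies about three times as much syntenin-1, so it should give more signal. This could fail if capture by Synt-2C6 obstructed Synt-3A11, since each antibody is much larger than the 32 kDa target. However, only the tip of an antibody arm contacts the antigen, these epitopes are spatially separated, and much smaller proteins are routinely measured in sandwiches. Any partial hindrance would also affect both lines equally, because they express the same protein.

The expectation holds. The curves should be parallel on a log-dilution axis, with the derivative reaching the same absorbance at roughly threefold greater dilution. Its signal should be about triple in the linear range, with the curves converging at saturation and near blank.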